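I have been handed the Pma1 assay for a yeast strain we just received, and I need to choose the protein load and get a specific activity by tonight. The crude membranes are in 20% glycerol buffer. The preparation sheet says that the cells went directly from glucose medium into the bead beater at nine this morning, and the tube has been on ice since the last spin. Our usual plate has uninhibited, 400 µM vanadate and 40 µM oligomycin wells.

A hasty answer would discount these membranes as weak, load extra protein and overshoot the phosphate standards. When would such a discount be justified? Starving cells of glucose loses around four-fifths of Pma1 activity, and keeping membranes frozen loses around half, glycerol or not. After both, the pump may be unmeasurable, with only oligomycin-sensitive background responding to vanadate.

These cells, though, were broken straight out of glucose this morning, and the tube has never seen a freezer. Neither loss applies, so I can plan from an ordinary fresh activity, on the order of 100 nmol/min/mg.

With 0.010 mg of protein for 60 minutes at 30 °C, I expect roughly 60 nmol of phosphate from the pump. That suits our 0–100 nmol standards, although I will confirm as always that the uninhibited wells stay on the curve.

I will run the usual plate now, subtract the rate in vanadate from the rate in oligomycin, and divide by the protein loaded. I can report that as this strain's activity under our assay conditions.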